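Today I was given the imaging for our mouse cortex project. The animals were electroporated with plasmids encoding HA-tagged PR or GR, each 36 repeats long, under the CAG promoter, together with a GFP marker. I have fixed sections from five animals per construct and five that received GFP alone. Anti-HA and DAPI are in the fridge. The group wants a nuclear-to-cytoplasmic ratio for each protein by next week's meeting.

My first question is whether staining can answer this. PolyPR can go unseen by both tag and repeat antibodies when it is hundreds of repeats long and made from an endogenous promoter. With such animals I would establish expression from transcripts and an immunoassay on denatured lysate before promising any localization.

These constructs have 36 repeats and are driven by CAG. That is short, overexpressed polyPR, which ordinarily stains well. I have no reason to request unfixed tissue or develop a lysate assay, so I will go straight to immunofluorescence.

1. I will choose sections at matched cortical levels that contain the GFP-positive patch, and have someone code the slides.

2. I will permeabilize, block, and incubate all groups with anti-HA in one batch, followed by a far-red secondary antibody and DAPI. One section will go without primary antibody.

3. I will collect confocal images with constant settings, chosen so that bright nuclear spots do not saturate. Each measured plane should pass through the middle of the nucleus.

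4. I will select cells by GFP, so that the HA pattern cannot influence my choice. DAPI will define the nucleus, and the GFP-filled soma minus the nucleus will define the cytoplasm.

5. I will estimate HA background for each compartment from the GFP-only animals. For cells with HA above background, the ratio is (mean nuclear signal − nuclear background) / (mean cytoplasmic signal − cytoplasmic background). Where the denominator is indistinguishable from zero, I will record the cell as nuclear only and report that fraction separately.

6. I will summarize cells within each mouse and compare constructs with the mouse as the replicate.

I expect PR to be largely nuclear, but I will report whatever distribution the images support. The sections and controls already in hand are enough for this job.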